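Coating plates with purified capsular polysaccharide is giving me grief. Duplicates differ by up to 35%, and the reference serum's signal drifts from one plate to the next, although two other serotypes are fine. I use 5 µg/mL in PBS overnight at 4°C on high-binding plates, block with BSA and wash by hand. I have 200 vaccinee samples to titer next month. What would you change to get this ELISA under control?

I'd change the coating first, since this polysaccharide probably adsorbs poorly. Compare 1, 2.5, 5 and 10 µg/mL from a fresh, fully dissolved aliquot on medium- and high-binding plates, coating for five hours at 37°C and then overnight at 4°C. If it is acidic, also try mixing it with methylated human serum albumin, starting at 5 µg/mL each. If neither helps, use biotinylated polysaccharide on streptavidin plates, checking that antibody recognition survives.

Hand washing may be stripping a weak coat, so keep soak times and cycles identical, or borrow a washer.

Before using vaccinee samples, run one reference dilution across whole plates on three days, aiming for CVs below 10% within plates and 20% between them. Then stick to one antigen and plate lot, with a full reference curve and high and low controls on every plate.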